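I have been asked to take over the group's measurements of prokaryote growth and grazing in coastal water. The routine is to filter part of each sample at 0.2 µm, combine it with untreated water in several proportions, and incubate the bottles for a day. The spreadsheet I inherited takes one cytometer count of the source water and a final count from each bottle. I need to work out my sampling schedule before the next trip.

What matters most is how many cells each bottle starts with. The spreadsheet must be multiplying the source count by the mixing proportion, which treats the filtrate as empty. I should expect about a tenth of the prokaryotes to be in it, because small and slender cells get through.

For planning, I will use N₀ = N × [D + (1 − D) × f], with N the source abundance, D the whole-water fraction and f the fraction passing. Until I know our membrane, I will take f as 0.1 and allow 0.01-0.23. If it is polyethersulfone, I will use 0.12 and allow 0.09-0.15. At 0.1, a bottle with one-fifth whole water starts at 28% of the source abundance. Ignoring that adds about 0.3 per day to growth in a one-day incubation. Thinner mixtures suffer more, so grazing comes out too high as well.

Those defaults rest on limited coastal sampling, so I need my own value. I will divide the filtrate count by the source count, using our real membrane and volume. I must repeat this for every batch, since abundance, cell size and water conditions are no reliable guide. The passing cells are mostly low in nucleic acid, so I will check that the threshold catches dim events. I must not subtract the filtrate as a blank, because those are real cells.

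Next, I will count every mixture at time zero and compare it with the formula. Growth is ln(Nₜ/N₀)/t, using measured counts at the start and at time t. The grazing regression still uses D, which represents relative grazer abundance.

I also need a bottle of filtrate alone, since its cells can multiply. They are richer in Pelagibacterales, small Actinobacteriota and Marine Group II archaea, so my dilute bottles will hold a shifted community. If I want cleaner diluent, I can try 0.1 µm, but I will have to count that too.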